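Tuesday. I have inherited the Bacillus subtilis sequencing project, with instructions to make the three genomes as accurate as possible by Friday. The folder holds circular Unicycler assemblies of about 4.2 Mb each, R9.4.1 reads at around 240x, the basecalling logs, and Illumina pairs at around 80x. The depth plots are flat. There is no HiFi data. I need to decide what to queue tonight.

My instinct is to keep noisy reads away from assemblies that probably contain only tens of errors. But why did those errors survive an assembly built from Illumina data? Presumably many sit in rRNA operons and other repeats, where short reads are ambiguous. More of the same evidence would still leave me with dozens.

So I do need medaka. It will scatter perhaps a couple of thousand new errors around, mostly homopolymer slips, but those are the kind my short reads can correct. The flat depth plots suggest few will escape. I could finish in single digits.

Tonight I'll get the model from the logs, run medaka once per genome, and chain four NextPolish rounds with the Illumina pairs directly afterward. I'll label the medaka files as unfinished so nobody uses them, and I mustn't lose my nerve when they score badly.

I can't assume the gain carries over to Bacillus, so I'll queue a NextPolish-only branch as well. Tomorrow I'll view long and short reads at each site where the two endpoints disagree.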